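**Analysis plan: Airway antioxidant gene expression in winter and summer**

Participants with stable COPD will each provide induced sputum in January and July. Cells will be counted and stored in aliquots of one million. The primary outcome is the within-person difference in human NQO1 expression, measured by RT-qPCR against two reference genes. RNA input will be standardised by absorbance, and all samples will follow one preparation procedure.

Standard lysis probably leaves sputum bacteria intact, letting their DNA escape removal and inflate RNA readings. Each aliquot will therefore be vortexed for 5 minutes in 350–600 µL of RLT Plus with mixed 0.5 and 1.0 mm ceramic beads, then centrifuged at 12,000 × g for 1 minute. The supernatant will pass through the RNeasy Plus gDNA eliminator before purification. We will omit DNase, since repeated digestion degrades RNA. As evidence is limited, we will verify clearance by universal bacterial PCR without reverse transcription, comparing split samples with and without beads.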